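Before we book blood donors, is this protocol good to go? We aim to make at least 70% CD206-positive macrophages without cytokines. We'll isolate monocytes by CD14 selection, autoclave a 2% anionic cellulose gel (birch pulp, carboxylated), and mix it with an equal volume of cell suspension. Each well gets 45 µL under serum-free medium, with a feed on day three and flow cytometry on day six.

Not yet. You are relying on the scaffold to supply the differentiation signal, but have selected it by a property that many different surfaces share. Having the same charge is no assurance of giving cells the same signal, so a protocol can be followed faultlessly and still underperform.

Your mixture ends up as 1% carboxylated fibrils, which typically produce about 40% positive cells. You would probably miss your target, and might blame the donors or the isolation.

Replace it with phosphorylated gel, which produces about 80%. The particular group makes the difference even at comparable stiffness and substitution, though no one has established how, and sulfate is poorer still at about 25%. Change the mixing too. The phosphorylated gel is used from a 0.5% stock, and your equal-volume step would take it to 0.25%, well outside the conditions known to work. Instead, fold one volume of 10× PBS into 19 of gel, pellet and concentrate the monocytes, and add one volume of them to 20 of gel. Confirm the yield with one donor before booking the rest.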